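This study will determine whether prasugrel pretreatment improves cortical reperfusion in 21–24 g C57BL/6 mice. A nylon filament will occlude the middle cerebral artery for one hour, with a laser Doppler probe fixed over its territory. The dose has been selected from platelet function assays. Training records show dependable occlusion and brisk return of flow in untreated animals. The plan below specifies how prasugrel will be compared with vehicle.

The comparison depends above all on vehicle animals remaining underperfused. With bare nylon, spontaneous recovery can leave only 15 to 20 percentage points to gain, so a negative result would say little about prasugrel. We will use a platelet-activating collagen coat, which may widen that margin to roughly 60 points.

1. Make the filaments. Lengths of 6-0 nylon, about 20 mm each, will be heat-blunted, marked and disinfected. Only then will their ends receive repeated dips in a 1 mg/ml suspension of fibrillar aggregometry collagen, followed by air-drying. Gelatin and soluble collagen will not be substituted.
2. Standardize the load. The target is about 5 µg, calculated from microbalance readings as (coated dry batch mass − uncoated batch mass) / filament count. Dip number and coated length will then stay constant. We will verify tip size, keep filaments dry until use, and omit heparin.
3. Qualify the model. The coating has little validation, and neither cerebral thrombi nor a response to conventional antiplatelet drugs has been directly established with it. A vehicle-only pilot must show lasting flow loss relative to bare filaments of matching diameter. If flow rebounds, we will examine the collagen's activity and amount. If too many mice die, we will lower the load.
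4. Collect the data. Group sizes will follow from the pilot's variance, with treatment randomized and masked. Flow, defined as 100 × signal / preocclusion baseline, must fall under 20%. Filaments will come out at 60 minutes, and recording will end an hour later.
5. Define the analysis set. Failed occlusions and perforations will be removed. Poorly reperfusing mice will otherwise remain, because removing them would discard the outcome of interest. Deaths will be tabulated by arm.
6. Estimate the effect. We will report the mean difference in final flow with its confidence interval, alongside 48-hour neurological scores and infarct volumes adjusted for swelling.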